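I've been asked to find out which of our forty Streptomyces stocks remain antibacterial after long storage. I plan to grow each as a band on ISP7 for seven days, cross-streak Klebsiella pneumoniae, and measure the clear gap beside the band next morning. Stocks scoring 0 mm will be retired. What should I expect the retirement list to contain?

One reading decides each stock's fate, and nobody examines the failures. A rule modelled on the typical positive loses whichever real positives look different. In single-cell sequencing, demanding that every read from a chromosome copy show a deletion discards many true deletions, because alignment errors make a few reads look normal.

My rule demands that inhibition begin at the band. Yet on ISP7, Klebsiella can grow beside an active Streptomyces and be thinned or absent farther out. The evidence is limited and the cause unknown, but my list could well mix inactive stocks with working ones, exaggerating the damage done by storage.

So 0 mm alone can't establish inactivity. I'll swab a 0.5 McFarland suspension evenly, make the streaks as long as possible, and mark both ends. Identical streaks on producer-free ISP7 of the same age must grow uniformly. Against those, I'll record where each thin or empty stretch starts and stops. Stocks with distant inhibition get retested with fresh inoculum, and I'll write "inactive under these conditions" only when the whole streak matches its control.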